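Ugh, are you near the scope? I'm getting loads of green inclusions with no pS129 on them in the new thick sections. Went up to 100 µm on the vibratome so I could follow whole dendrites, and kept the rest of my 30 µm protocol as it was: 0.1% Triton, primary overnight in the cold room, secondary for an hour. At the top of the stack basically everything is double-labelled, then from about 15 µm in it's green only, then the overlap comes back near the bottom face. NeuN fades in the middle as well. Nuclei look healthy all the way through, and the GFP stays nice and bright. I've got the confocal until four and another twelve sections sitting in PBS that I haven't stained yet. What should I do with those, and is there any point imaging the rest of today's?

Your antibodies aren't reaching the middle. NeuN fades there too, while GFP needs no penetration, so those green-only inclusions can't be called pS129 negative.

Stain the twelve free-floating, with rocking. Block and permeabilise for two to four hours in 0.5% Triton with 5% serum, then give them three days in primary at 4°C in 0.3% Triton, with azide. Wash four times for 30 minutes, leave in secondary for 24 to 48 hours, and wash as thoroughly again. That one-hour secondary may be much of the problem. Try two first, keeping the rest cold in PBS with 0.02% azide, and look for even staining in an XZ view.

If the centre stays dim, give the primary a day at room temperature or double its concentration, since dense inclusions can soak it up. Failing that, use 50 µm sections for colocalisation.

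Today's are still good for tracing dendrites in GFP, so use your slot for that and take one full stack in all channels as a comparison. Only score pS129 within about 10 µm of either face. If the mountant hasn't set, you can float the sections off afterwards and restain them. Putting one straight back into secondary overnight will tell you whether that step alone was to blame.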